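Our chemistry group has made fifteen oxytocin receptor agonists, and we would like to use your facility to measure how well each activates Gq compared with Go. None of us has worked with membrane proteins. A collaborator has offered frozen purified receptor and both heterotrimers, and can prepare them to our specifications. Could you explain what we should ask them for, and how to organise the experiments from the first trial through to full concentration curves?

I'd use GTPase-Glo, a luminescent plate assay of GTP consumption that suits both G proteins, with oxytocin as your reference.

1. Request about 200 µg of receptor in cholesterol-containing nanodiscs, since cholesterol supports high-affinity binding, plus matching empty discs. LMNG/CHS detergent is the fallback, but it can sometimes suppress one agonist's response at one G protein even when oxytocin activates both. If you use it, retest apparently selective compounds in nanodiscs or membranes before calling them selective.
2. Ask for 1 mg each of Gq and GoA with identical Gβγ, everything in single-use aliquots, and evidence of activity after thawing. Store at minus 80°C, thaw on ice and never vortex.
3. Trial 100 nM receptor, 500 nM G protein and 5 µM GTP in 20 mM HEPES pH 7.5, 100 mM NaCl and 5 mM MgCl2. Use 5 µL reactions in white 384-well plates, comparing vehicle, 10 µM oxytocin and empty discs.
4. Test 30, 60 and 120 minutes at room temperature, aiming for oxytocin to consume about half the GTP. Gq will probably need longer. If Go background is high, add 1 to 10 µM GDP.
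5. Screen all fifteen at 10 µM, including empty-disc controls, with DMSO matched below 1%.
6. Run ten-point, fourfold dilutions in duplicate on three days, with oxytocin on every plate. Compare log(Emax/EC50) relative to oxytocin for each G protein, since raw rates differ.

If oxytocin gives no reliable response, switch to cellular BRET.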